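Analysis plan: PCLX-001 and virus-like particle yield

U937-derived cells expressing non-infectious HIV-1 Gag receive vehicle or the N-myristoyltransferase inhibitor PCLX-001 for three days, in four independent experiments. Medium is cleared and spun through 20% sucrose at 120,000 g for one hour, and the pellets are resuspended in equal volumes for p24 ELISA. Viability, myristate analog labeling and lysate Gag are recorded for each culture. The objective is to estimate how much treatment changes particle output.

The primary outcome will be the ELISA value, interpreted as particle-associated Gag. Myristoylation inhibitors can make this assay misleading when it is run on unfractionated medium, since unassembled Gag may leave cells in soluble form and raise p24 as particles decline. In this design, the assayed material has already passed through a sucrose cushion, leaving soluble antigen behind. No further fractionation or correction is needed.

Concentrations will be read from the standard curve and adjusted for dilution. Within each experiment, treated p24 will be divided by matched vehicle p24. The four log ratios will be averaged and back-transformed to give a geometric mean with a 95% confidence interval. Readings below the quantification limit will be reported as bounds.

The main analysis will cover doses that reduce myristate analog labeling while preserving viability. Lysate Gag will be expressed relative to vehicle in the same way. A lower ELISA ratio with steady cellular Gag will be reported as reduced particle release, and its percentage will be calculated as 100 × (1 − ratio).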